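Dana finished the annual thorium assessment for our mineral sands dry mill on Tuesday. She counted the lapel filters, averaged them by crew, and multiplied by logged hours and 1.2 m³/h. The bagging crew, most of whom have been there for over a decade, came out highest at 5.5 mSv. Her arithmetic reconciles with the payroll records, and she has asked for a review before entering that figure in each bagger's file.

Check the baggers themselves before signing. Crew air averages can understate intake severalfold, through missed coarse dust, individual differences and heavier breathing. Verify all three. Then, provided the predicted signal is detectable above background, obtain repeated 24-hour urine thorium measurements by ICP-MS, ideally with lung counts. Subtract the background from unexposed controls and divide by the ICRP Type S prediction for 1 Bq/day over each person's service. Compare the resulting daily intake with air estimates for those same years, and investigate persistent gaps. Evidence on the gap's size is limited, so apply no blanket multiplier.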